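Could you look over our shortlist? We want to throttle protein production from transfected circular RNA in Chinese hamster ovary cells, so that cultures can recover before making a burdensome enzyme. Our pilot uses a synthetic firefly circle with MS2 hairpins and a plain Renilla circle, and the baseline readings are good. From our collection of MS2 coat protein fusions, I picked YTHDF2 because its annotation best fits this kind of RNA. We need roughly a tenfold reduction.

Put CNOT7 and DCP1A at the top of that shortlist. Although annotated for tail and cap removal, both can cut circle output about tenfold when tethered, while YTHDF2 may leave over half. Annotation predicts this poorly, and even catalytically dead CNOT7 represses. Deliver each fusion as capped, tailed mRNA. At 48 hours, divide its firefly/Renilla ratio by that of a neutral coat protein fusion, looking for 0.1 or less with steady Renilla and dependence on the hairpins. Evidence is limited and comes from human cells and differing circle formats, so rank all three in your line.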